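A treatment that works on exposed material can fall short when something dense stands between that material and the bath.

Consider staining RNA in tadpole tails. The notochord, a stiff internal rod, admits reagents poorly. It stains readily just after amputation opens it, but weakly once the wound heals. A change in access therefore looks like a gene switching off.

Protein clumped onto silica beads offers another example. Overnight enzyme digestion at room temperature reveals fewer proteins than a brief, hot protocol, possibly because the clumps stay inaccessible. The recovered fragments look thoroughly digested, but say nothing about what remains. In each case, the accessible part gives a misleading impression of the rest.

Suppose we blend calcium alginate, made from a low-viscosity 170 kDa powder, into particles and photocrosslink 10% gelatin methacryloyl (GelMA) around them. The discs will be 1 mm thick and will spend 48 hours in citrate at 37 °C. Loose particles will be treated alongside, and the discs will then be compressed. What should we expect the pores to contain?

The target here is enclosed while its control is exposed, and enclosure slows traffic in either direction. Loose particles resemble the freshly cut tail and should dissolve within about 20 minutes. Embedded ones resemble the healed tail. Softening, like the well-digested fragments, offers false reassurance, since partly leached gels are soft too. We may therefore call the pores empty while they still hold alginate.

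Unlike the stain or enzyme, citrate probably gets in easily, and the difficulty is getting long chains out. Shorten them before making particles by stirring 20 mg/mL alginate at 80 °C for three days, then dialysing at a 3.5 kDa cutoff. The resulting chains, about 16 kDa, can clear such discs in 48 hours. Findings are inconsistent across laboratories, so label heated and unheated alginate with fluorescein and image the disc centres before and after leaching.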